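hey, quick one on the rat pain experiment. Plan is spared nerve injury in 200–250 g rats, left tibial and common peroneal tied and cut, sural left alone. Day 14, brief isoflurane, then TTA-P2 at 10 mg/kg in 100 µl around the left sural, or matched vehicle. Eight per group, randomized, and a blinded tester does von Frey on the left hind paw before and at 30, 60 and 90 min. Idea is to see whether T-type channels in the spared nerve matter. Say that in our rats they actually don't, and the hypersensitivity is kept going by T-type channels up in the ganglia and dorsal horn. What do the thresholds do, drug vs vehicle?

Thresholds will most likely rise with the drug and stay low with vehicle, even though the channels in the sural nerve don't matter. I'd expect clear relief at 30 to 60 minutes, possibly fading by 90.

The reason is that 10 mg/kg is a full systemic dose of TTA-P2, wherever you put the needle. You're giving each rat 2–2.5 mg of a small, lipophilic drug that enters the CNS. It will be absorbed from around the nerve and reach the ganglia and dorsal horn within your testing window, blocking the very channels that maintain the hypersensitivity. The result would look like a local effect, and blinding and vehicle controls can't separate the two.

Add a group given the same dose at a distant site, such as around the right sural, and keep testing the left paw. In your scenario, it should show similar relief. Better still, use a much lower perineural dose, in the microgram range, with that same control. Only relief specific to the left-sided injection would implicate the spared nerve.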